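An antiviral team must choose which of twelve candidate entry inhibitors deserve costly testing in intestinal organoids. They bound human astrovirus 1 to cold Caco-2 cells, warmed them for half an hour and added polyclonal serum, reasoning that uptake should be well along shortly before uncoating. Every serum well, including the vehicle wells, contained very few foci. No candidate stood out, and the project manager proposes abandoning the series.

**1. Should they abandon it?**

They cannot decide yet, because nearly empty controls conceal inhibition.

**2. Why was half an hour probably insufficient?**

Uptake precedes uncoating, but measured escape from antibody can come much later. Here, expect half-escape near two hours, although genome release is half complete within one.

**3. What should determine the shortlist?**

They should time escape with their own virus, cells and serum, sampling vehicle wells from zero to four hours. They should rescreen where serum leaves half the foci, favoring candidates that lower that fraction relative to vehicle.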